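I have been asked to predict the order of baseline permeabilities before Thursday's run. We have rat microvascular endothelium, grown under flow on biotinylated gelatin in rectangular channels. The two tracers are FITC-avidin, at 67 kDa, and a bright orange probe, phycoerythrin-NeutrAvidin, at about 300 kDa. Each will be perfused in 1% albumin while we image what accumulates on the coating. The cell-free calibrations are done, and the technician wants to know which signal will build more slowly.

My instinct is to rank them by size, which works provided they cross by the same route. When would that fail? Polymer-coated streptavidin quantum dots are the case I know. They appear to pass through cell bodies and escape junctional sieving, so their apparent permeability can exceed that of a much smaller protein.

Our bright probe gets its color from phycoerythrin, which is itself a protein. Both tracers are therefore proteins that I expect to cross at junctions, and the ordinary size ranking applies. I will tell the technician that phycoerythrin-NeutrAvidin should accumulate more slowly relative to its luminal signal, perhaps by a factor of a few.

The run can go ahead as usual. We will perfuse each tracer at about 0.1 µM, record the luminal intensity I₀, and image the captured signal I every two minutes for twenty minutes, flushing briefly each time. I will calculate P = (dI/dt)(V/A)/I₀, with V/A = ab/[2(a+b)] for channel width a and height b. Baseline protein deposits are faint, so I will set the exposure accordingly.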